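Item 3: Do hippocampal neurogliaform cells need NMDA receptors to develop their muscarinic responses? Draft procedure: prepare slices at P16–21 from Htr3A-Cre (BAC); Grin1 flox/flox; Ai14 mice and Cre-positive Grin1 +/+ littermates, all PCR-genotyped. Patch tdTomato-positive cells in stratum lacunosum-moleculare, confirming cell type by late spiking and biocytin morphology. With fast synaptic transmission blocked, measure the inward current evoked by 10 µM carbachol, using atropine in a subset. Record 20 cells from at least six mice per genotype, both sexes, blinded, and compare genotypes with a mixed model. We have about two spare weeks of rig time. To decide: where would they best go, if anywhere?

The comparison treats a red cell in a flox/flox mouse as a cell without NMDA receptors. However, tdTomato reports recombination at the Ai14 locus, which is very sensitive to Cre, whereas receptor loss requires excision of both Grin1 alleles and turnover of existing protein. Weak or transient expression from a BAC driver could label cells while leaving receptors in some of them. PCR genotyping establishes which alleles the mouse inherited, and the carbachol recordings, made with fast transmission blocked, would not reveal incomplete deletion. An unchanged response could then mean either that the receptors are dispensable or that they were still present.

Neurogliaform cells are also not a single lineage. In the hippocampus they arise from both the medial and caudal ganglionic eminences, and Htr3A-Cre preferentially samples the caudal group. Late spiking and morphology confirm cell type without distinguishing origin. That limits the conclusion to the labelled population, but it does not spoil the comparison, and two weeks would not be enough to breed and study a second driver line.

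Other uses of the time offer less. Cre-positive littermates control for the transgene, atropine tests muscarinic specificity, and blinding and the mixed model deal with observer bias and clustering within mice. A few more carbachol recordings would improve precision slightly while leaving the meaning of a negative result uncertain.

The spare fortnight should go to measuring NMDA receptor currents in tdTomato-positive neurogliaform cells from both genotypes, near P16 and across several mice. Record evoked currents at +40 mV with AMPA and GABA receptors blocked, after establishing an AMPA response to show that stimulation works, and confirm their identity with AP5. If the currents are consistently absent in mutants and present in controls, run the draft as written and report it for Htr3A-lineage cells. If a substantial fraction retain them, verify receptor loss in each cell contributing a carbachol response before drawing conclusions about developmental need.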